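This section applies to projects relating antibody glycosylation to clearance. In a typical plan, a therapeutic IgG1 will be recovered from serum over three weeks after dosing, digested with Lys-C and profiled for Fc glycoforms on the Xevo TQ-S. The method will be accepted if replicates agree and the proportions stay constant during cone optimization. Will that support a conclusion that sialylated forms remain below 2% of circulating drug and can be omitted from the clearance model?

1. Require a direct fragmentation check before accepting that conclusion. In-source loss of sialic acid can give reproducibly low values. For this glycopeptide and instrument, it is essentially unaffected by tuning cone and offset for signal, so both acceptance tests can pass despite the bias.

2. Determine F = D/(D + P). P is a sialylated parent's area, and D is the area of its counterpart with one less sialic acid at that retention time. Use a pure standard or resolve the native counterpart, which would otherwise inflate D. Check for further sugar losses too.

3. Optimize desolvation temperature, gas flow and capillary voltage as a set, following F and parent response. Lowering them reduces fragmentation, although capillary voltage contributes less.

4. Use 350–450 °C, 400 L/h and 3 kV for the 4+ ion at 0.15 mL/min in 0.02% TFA, monitoring m/z 138. With another LC method, first establish whether this set or the cone and offset lowers F, since the response may differ.

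5. Apply the 2% cutoff only to profiles acquired with negligible losses.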